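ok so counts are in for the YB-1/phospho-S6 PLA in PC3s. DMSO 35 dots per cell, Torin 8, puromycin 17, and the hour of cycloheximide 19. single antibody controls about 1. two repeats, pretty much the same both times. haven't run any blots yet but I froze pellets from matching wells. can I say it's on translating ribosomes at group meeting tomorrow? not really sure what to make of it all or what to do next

Not yet, although the counts fit that idea. You can say that YB-1 gives a PLA signal with phospho-S6 that is well above background and falls with all three drugs, in two repeats.

The puromycin drop fits translating ribosomes, and the cycloheximide drop can too. Cycloheximide keeps ribosomes on mRNA, but an hour at a high dose can also arrest initiation, and proteins that need active translation may leave. That could be happening to YB-1, but you can't yet exclude antigen loss or a general stress response. Torin suppresses S6 phosphorylation, so that drop could simply be loss of the epitope.

I'd do the following, in order:

1. Blot the frozen pellets for phospho-S6, total S6, YB-1, and phosphorylated and total eIF2α, using phosphatase inhibitors and a loading control. If phospho-S6 or YB-1 falls in step with the dots, antigen loss could explain the counts. If they hold or rise, a change in proximity is more likely. Cycloheximide often raises phospho-S6, so that lane is especially informative. Raised phospho-eIF2α there would point to initiation arrest, without proving it caused the drop.
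2. Repeat with short treatments, using cycloheximide at 100 µg/ml for 15 minutes and puromycin at 100 µg/ml for about 15 minutes. Add harringtonine at 2 µg/ml for 10 to 15 minutes for run-off, and keep the hour of cycloheximide as a disruption control. Signal that survives short cycloheximide, with phospho-eIF2α at baseline, but falls with the others would support your claim.
3. Pair YB-1 with total S6 or a large-subunit protein, which removes the dependence on phosphorylation. Include a YB-1 knockdown, since single-antibody controls don't establish antibody specificity, and stain for YB-1 alone to check for relocalisation.
4. If it's still ambiguous, run a polysome gradient and see whether puromycin shifts YB-1 out of the heavy fractions. YB-1 binds mRNA widely, so it could be near ribosomes without binding them directly.

For tomorrow, show both repeats as separate points, label the cycloheximide dose and time, and say, "YB-1 is in proximity to phospho-S6, and the signal is sensitive to translation inhibitors. I'm now testing whether that reflects active translation or changes in the antigens."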